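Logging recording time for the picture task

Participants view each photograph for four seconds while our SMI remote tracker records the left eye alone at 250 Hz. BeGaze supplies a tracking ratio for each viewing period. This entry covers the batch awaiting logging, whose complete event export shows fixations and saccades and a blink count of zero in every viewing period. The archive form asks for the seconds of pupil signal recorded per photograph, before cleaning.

SMI's tracking ratio overstates pupil coverage when missing samples carry a blink label, because it does not count those samples as lost, even during a long dropout. This batch has no blink labels, so no missing time can be hidden that way. The ratio also describes the only eye recorded. Use the ordinary conversion.

1. Copy the ratio for each viewing period and divide it by 100. Use the individual values, because the form asks about each photograph separately.

2. Multiply that fraction by four seconds. For example, a ratio of 97% gives 3.88 seconds. The product is sound because any loss in these periods has already reduced the ratio.

3. Enter the result as measured time before cleaning, since later artifact removal may leave less for analysis.

4. Record the eye and sampling rate, and file the event export with the form, so that the next person can see what the entries rest on.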